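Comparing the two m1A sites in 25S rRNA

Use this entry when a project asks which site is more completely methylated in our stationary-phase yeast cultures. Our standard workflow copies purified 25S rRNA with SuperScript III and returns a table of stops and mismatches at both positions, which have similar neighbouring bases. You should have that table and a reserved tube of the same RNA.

Equally methylated sites can give very different signals despite similar flanks, because error-free bypass of m1A varies by site.

1. Leave the signals unranked, since either may understate occupancy substantially.
2. Do not convert them using matching oligonucleotides, whose response may differ from that of native rRNA.
3. Isolate each site's fragment from the reserved RNA, because digestion erases position.
4. Run isotope-standardised nucleoside LC-MS and compare (m1A/A) × adenosines per fragment, which counts the hidden m1A too.
5. Divide signal by occupancy to check detection locally, because existing evidence is too sparse for a general correction.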